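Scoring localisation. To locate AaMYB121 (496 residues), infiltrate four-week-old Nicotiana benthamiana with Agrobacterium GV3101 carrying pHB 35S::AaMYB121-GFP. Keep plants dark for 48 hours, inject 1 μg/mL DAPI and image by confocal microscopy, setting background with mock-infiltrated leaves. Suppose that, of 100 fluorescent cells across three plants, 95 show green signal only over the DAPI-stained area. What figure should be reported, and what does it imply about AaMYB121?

Let's start with what we counted. Our denominator is cells with fluorescence above the mock background, so the score describes localisation among expressing cells. In 95 of those 100, the green signal is confined to the DAPI-stained nucleus.

Could GFP have put it there? For that, the tag would need to drive nuclear accumulation strongly enough to empty the cytoplasm. Ordinary GFP has no nuclear localisation signal. At about 27 kDa it diffuses through nuclear pores in both directions, so in these epidermal cells it lights up the nucleus, the cytoplasmic strands and the thin rim around the vacuole. GFP cleaved from the fusion would do the same. Neither would give us signal only in the nucleus. A free-GFP leaf would make a useful comparison image, but our interpretation doesn't hinge on it.

Now we add up the size. At roughly 110 Da per residue, AaMYB121 is about 55 kDa, making the fusion about 82 kDa. Passive entry should be slow, and exclusive accumulation points to import and retention directed by the AaMYB121 portion. We might also wonder about 35S overexpression, but overloading import would tend to leave protein in the cytoplasm, which is the opposite of what we see.

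We should report exclusively nuclear signal in 95% of fluorescent cells (95 of 100, across three plants). This indicates that AaMYB121 is a nuclear-localised protein in this transient expression system. That fits its expected role as a MYB transcription factor, although localisation alone does not demonstrate DNA binding or transcriptional activity.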